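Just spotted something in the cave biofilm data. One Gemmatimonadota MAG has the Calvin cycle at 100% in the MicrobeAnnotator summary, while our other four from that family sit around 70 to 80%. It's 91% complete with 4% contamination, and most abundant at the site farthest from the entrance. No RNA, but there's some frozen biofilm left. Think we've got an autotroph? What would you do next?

Possibly, but the 100% is weak evidence by itself. Most Calvin cycle enzymes are shared with ordinary sugar metabolism, so heterotrophs readily score 70 to 80%. The difference probably rests on RuBisCO and phosphoribulokinase, which could sit on one misbinned contig.

I'd work in this order:

1. Find rbcL, rbcS and prk, and put RbcL in a tree with reference forms I to IV. Form I or II with intact catalytic residues is encouraging, whereas form IV doesn't fix carbon.
2. Check that those contigs belong. Look for matching composition, coverage tracking the MAG across sites, and Gemmatimonadota genes on the flanks. Search the unbinned contigs too, in case the other four simply lost theirs in binning.
3. Look for an energy source, especially high-affinity NiFe hydrogenases, form I CO dehydrogenase and sulfur oxidation genes. Trace gas oxidation would suit the deep site, though that distribution could also reflect an efficient scavenger. If you use the MicrobeAnnotator calls for this, set aside KOs with no threshold in KOfam's ko_list file, since at least some versions accept any match to those, however weak.
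4. If it holds up, try RNA extraction from part of the biofilm, ideally stored at minus 80, followed by MAG-specific rbcL RT-qPCR with no-RT controls. Subsample without thawing. Proteomics is the fallback if the RNA is poor.

The first three would justify "putative chemolithoautotroph". Demonstrating fixation would take fresh biofilm and 13C-bicarbonate labelling, with SIP or FISH-NanoSIMS to tie uptake to this organism.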